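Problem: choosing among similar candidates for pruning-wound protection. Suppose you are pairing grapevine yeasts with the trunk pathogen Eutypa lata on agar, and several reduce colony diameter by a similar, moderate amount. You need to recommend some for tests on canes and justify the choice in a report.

Likely gap: Diameter leaves survival unmeasured. With the ash dieback fungus, equally inhibitory yeasts differ in whether the pathogen can regrow, so look for the same in Eutypa.

Action: Use at least two pathogen strains and three plates per pairing, with pathogen-only and non-antagonistic controls. Before controls fill the dish, work out inhibition as 100 × (control diameter − paired diameter)/control diameter. Then move identical plugs of pathogen to clean agar and, after two weeks, score regrowth as a percentage of the untreated value. Note yeast outgrowth. Repeat any zero with washed, yeast-free mycelium, in case material on the plug is suppressing a living fungus.

Reporting: If a plug stays blank, you can safely write "this strain did not regrow within two weeks." Writing "killed" requires the confirmation, while "lysed the mycelium" or "will protect wounds" goes beyond these measurements.

Decision: If all plugs recover normally or confirmed kills follow inhibition, rank by inhibition beyond the non-antagonistic control. Otherwise, confirm identity and safety, and send both killers and reversible inhibitors to the cane tests.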